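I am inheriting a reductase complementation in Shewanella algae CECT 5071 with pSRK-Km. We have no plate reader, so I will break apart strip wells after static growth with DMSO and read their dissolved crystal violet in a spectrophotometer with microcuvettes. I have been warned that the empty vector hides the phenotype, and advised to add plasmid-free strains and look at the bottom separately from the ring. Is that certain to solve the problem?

It will recover the phenotype, but it isn't sure to rescue the complementation. In this strain in static Marine Broth, pSRK-Km raises baseline biofilm enough to hide a roughly twofold, reductase-dependent DMSO response. A cuvette of dissolved dye sums the whole well just as a plate reader does, so my instrument changes nothing.

The plasmid-free pair is the dependable part, because it reveals the response whatever causes the masking. It doesn't supply a matched comparison for my complemented strain, though.

Inspection can only suggest a difference and gives no effect size. By eye, the extra DMSO biofilm lies on the bottom, while plasmid carriers build a heavy ring at the air–liquid interface. Probably the ring swamps a bottom response that is still there. If the plasmid, antibiotic or inducer instead weakens the response itself, even a perfect bottom measurement won't recover the full effect.

Here is my procedure.

1. I'll set up plasmid-free wild type and mutant, both empty-vector strains and the complemented mutant, each with and without 35 mM DMSO.
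2. I'll grow 200 µl Marine Broth cultures without shaking for 24 h at 30 °C.
3. I'll stain the adherent cells with 0.2% (w/v) crystal violet and rinse away unbound dye.
4. I'll inspect and photograph bottoms and rings separately while the stain is still in place.
5. I'll dissolve the dye in 30% (v/v) acetic acid, transfer it to microcuvettes and read OD590.
6. I'll compare the DMSO response of the plasmid-free pair with that of the vector pair.

I expect about a twofold response in plasmid-free wild type, lost in the mutant and obscured in the vector pair. I'll take the phenotype's size from the plasmid-free totals. For complementation, a surviving bottom difference will send me to bottom-only extraction, which is untested. Should that difference have faded too, I'll test the antibiotic and inducer next.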